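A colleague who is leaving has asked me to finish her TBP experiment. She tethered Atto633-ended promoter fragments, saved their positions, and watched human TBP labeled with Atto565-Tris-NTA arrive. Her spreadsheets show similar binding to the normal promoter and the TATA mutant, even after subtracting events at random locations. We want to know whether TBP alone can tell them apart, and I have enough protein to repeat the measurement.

Writing "TBP cannot discriminate" now could credit the protein with something its label is doing. There is a report of Atto565-Tris-NTA sticking to Atto633, and both templates carry that dye while her random locations do not. If p is real binding and a is independent sticking, I see p + (1 − p)a, which blurs any difference. Bleaching would leave a possibly sticky residue in place. The dye has to leave the chamber before TBP enters.

1. I'll reorder the labeled primer with an NdeI site about six bases from the 5′ end, so cleavage frees roughly ten nucleotides along with the dye. The other primer keeps its biotin.
2. I'll amplify both promoters and check that each cuts once, with the footprint and its flanks on the anchored piece.
3. I'll load one template, map it, and then load the other in the same field.
4. I'll record all positions and fiducial beads at low power, because I need a vanished spot to mean cleavage.
5. I'll digest in the dark without touching the stage. A pilot beside a no-enzyme chamber will tell me the dose and time at which spot loss levels off. I can aim for about 95% removal.
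6. I'll flush out enzyme, fragments, and digestion buffer, take another image, correct drift, and discard anything still lit.
7. I'll start the movie, inject TBP, and score against the stored map, with a radius based on my measured offsets.

A spare digested chamber gets a DNA stain to show that the templates stayed put. The sticking report is only qualitative and concerns a polystyrene coating, though I wouldn't expect PEG to keep two dyes apart. I'll run cut and uncut mutant DNA with labeled TBP and with free label, and stop digesting if they match.

If the promoters still look alike without the dye, the poor discrimination may well be real.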